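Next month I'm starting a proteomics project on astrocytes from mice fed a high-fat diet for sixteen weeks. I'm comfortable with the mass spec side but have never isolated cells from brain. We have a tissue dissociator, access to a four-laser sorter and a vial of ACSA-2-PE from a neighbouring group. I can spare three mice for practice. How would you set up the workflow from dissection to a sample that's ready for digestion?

I'd use a papain digest, remove the myelin, and sort about 100,000 ACSA-2-bright cells per mouse for a low-input SP3 or S-Trap prep. Perfuse with cold PBS to remove blood proteins, dissect your region and strip the meninges. Mince and run the dissociator for about 30 minutes at 37°C with Miltenyi's Adult Brain Dissociation Kit or an equivalent papain and DNase mix. Filter at 70 µm, use the debris removal solution or 30% Percoll, and keep everything cold from then on.

Fc block for 10 minutes, then stain for 20 minutes with ACSA-2-PE and an APC dump channel containing CD45, CD11b, CD31 and O4. Add DAPI and gate live, dump-negative, PE-bright singlets, using a 100 µm nozzle at about 20 psi in purity mode. Leave out the PE-intermediate events, which differ in scatter and can carry neuronal and endothelial RNA, so probably protein too. Include unstained, single-stain and FMO controls. Check ACSA-2 brightness and autofluorescence in both diet groups, since either can shift events across your PE gate.

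Carried-over protein can swamp a sample this small, so stain in BSA but do the final two washes in protein-free PBS. Sort into low-bind tubes with plain PBS as sheath. Pelleting loses cells, so I'd collect directly into concentrated SDS buffer, aiming for 1 to 2% final and allowing roughly 300 to 400 µl of sheath per 100,000 events. Heat at 95°C for five minutes, sonicate and freeze, then reduce, alkylate and clean up for digestion. Expect a few micrograms at best, and run a sheath-only blank.

Use the first practice mouse to titrate the antibody and set gates, the second to compare 25,000, 50,000 and 100,000 cells on the instrument, and the third as a full rehearsal. Look for enrichment of ALDH1L1 and GLAST over unsorted material, with depletion of MBP, SNAP25 and PECAM1. If yield is poor, anti-PE magnetic beads are gentler and faster, though less pure.

In the study itself, process both diets on each day. Papain clips surface proteins and dissociation shears off fine processes, so interpret changes in those compartments cautiously.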